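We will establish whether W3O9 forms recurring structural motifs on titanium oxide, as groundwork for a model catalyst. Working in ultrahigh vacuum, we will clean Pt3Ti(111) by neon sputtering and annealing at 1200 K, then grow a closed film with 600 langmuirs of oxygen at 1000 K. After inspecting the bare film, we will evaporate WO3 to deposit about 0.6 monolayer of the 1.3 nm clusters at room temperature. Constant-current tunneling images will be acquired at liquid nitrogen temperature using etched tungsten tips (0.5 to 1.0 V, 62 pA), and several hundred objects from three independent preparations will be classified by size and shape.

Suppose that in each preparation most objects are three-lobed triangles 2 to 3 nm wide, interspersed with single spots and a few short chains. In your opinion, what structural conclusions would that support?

The telling detail is that single spots and chains appear among the triangles. Repeated three-lobed objects naturally raise the suspicion of a multiple tip, since an apex that has picked up a cluster can draw its own shape over each small protrusion. However, such a tip would reproduce the same lobe spacing and orientation on every comparable object, so the single spots would be tripled too. To explain these images, the tip would have to keep switching between shapes as it moved from object to object, and acquire the same triangular apex in three independent preparations. That is not credible, and the triangles can be taken as real surface structures.

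Their size indicates what they are. A single W3O9 molecule also has threefold symmetry, but its tungsten atoms are only roughly 0.35 nm apart, far too close to account for a triangle 2 to 3 nm wide. Three touching clusters, each 1.3 nm across, would span about 2.6 nm, which fits well. The natural assignment is therefore one cluster per lobe, with the single spots being monomers and the chains being short linear aggregates.

Several hundred objects, with the same majority shape in each preparation, support a recurring, preferred trimer motif on this film. Random contacts at 0.6 monolayer would give a broad range of sizes and shapes. The predominance of trimers implies that the clusters move at least locally before freezing in, and that their mutual interactions or the film's adsorption sites favour groups of three.

Topography does not establish whether the units are covalently joined, what their oxidation state is, or whether the arrangement is the equilibrium one. The supported structural conclusion is that W3O9 deposited under these conditions assembles reproducibly into mainly triangular, three-unit groups, alongside a minority of monomers and short chains.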